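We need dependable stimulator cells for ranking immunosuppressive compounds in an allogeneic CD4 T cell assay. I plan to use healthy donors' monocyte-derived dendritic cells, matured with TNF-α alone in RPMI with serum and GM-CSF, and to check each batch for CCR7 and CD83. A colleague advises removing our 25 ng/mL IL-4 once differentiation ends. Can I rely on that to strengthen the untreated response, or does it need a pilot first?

Yes, you can rely on it without a pilot. Under your conditions, retaining IL-4 sacrifices about a third of allogeneic CD4 activation, shrinking the response your compounds have to inhibit. Withdrawing it avoids that loss and gives two- to threefold higher surface CCR7.

Once the five-day differentiation ends, rinse away the spent medium with RPMI. Give the cells 48 hours with 20 ng/mL TNF-α and 1000 U/mL GM-CSF in fresh, IL-4-free RPMI containing 10% fetal calf serum. Prepare every stimulator batch for the ranking this way.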